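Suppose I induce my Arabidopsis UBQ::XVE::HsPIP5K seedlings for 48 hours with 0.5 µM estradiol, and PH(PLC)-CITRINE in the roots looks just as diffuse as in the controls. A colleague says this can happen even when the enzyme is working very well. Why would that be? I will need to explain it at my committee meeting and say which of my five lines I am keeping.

Your colleague is right: the root sensor stays cytosolic while seedling PtdInsP2 soars at the expense of PtdInsP. Tell your committee that the reason is unresolved. Native proteins might outcompete the sensor, turnover might be too rapid, or the added lipid might lie largely outside the membranes you image.

You can choose regardless. Radiolabel induced and mock seedlings at six days old, three per sample in triplicate, with 10 µCi of ³²P-orthophosphate per sample for about 20 hours. Quantify both extracted lipids by thin-layer chromatography and phosphorimaging, and keep the lines that shift most.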